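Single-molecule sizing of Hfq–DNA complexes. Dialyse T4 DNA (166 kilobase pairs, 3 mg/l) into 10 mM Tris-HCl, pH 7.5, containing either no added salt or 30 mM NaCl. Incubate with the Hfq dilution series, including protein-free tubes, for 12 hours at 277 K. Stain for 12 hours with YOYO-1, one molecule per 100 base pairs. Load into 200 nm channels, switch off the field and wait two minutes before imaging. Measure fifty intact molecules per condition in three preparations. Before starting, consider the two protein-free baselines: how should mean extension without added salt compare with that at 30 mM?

The comparison turns on electrostatic screening. At pH 7.5, 10 mM Tris-HCl contributes an ionic strength of roughly 8 mM, rising to 38 mM with NaCl. Weaker screening increases both the effective DNA width, roughly 17 versus 9 nm, and the persistence length, roughly 60 versus 53 nm. In a 200 nm channel, extension scales approximately as the cube root of their product, giving a ratio near 1.3.

YOYO-1 could distort this because it lengthens DNA and carries positive charge. At one dye per 100 base pairs, however, it adds only about 2% to the 56 µm contour length and offsets at most four of every 200 phosphate charges. Even complete loss of dye in one buffer would shift the comparison by only a few percent. Interference with Hfq binding cannot affect these protein-free tubes. Residual stretching from loading is also unlikely to matter, since relaxation at this length and confinement takes seconds to tens of seconds, within the two-minute wait.

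Mean extension should therefore be clearly greater without added salt, by roughly 30%, with both baselines well below the contour length. Each Hfq series should be compared with its own salt-matched baseline.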